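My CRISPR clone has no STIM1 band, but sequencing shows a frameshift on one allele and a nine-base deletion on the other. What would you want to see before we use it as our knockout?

I'd want evidence that the nine-base allele is functionally dead. It could make STIM1 lacking just three residues, which may have lost your antibody's epitope or fallen below detection, and a little STIM1 can support substantial calcium entry.

- Map the deletion. Disruption of the start codon, signal peptide or a splice site could explain a true null, whereas an EF-hand deletion could make STIM1 constitutively active.
- Blot with an antibody against a distant epitope, alongside a parental dilution series to establish your detection limit. Inspect the whole lane for shorter products.
- Measure store-operated entry, which I'd do first. Apply 1 to 2 µM thapsigargin in calcium-free medium for ten minutes, then restore 2 mM calcium. Entry should be largely gone. Include add-back without thapsigargin to catch constitutive entry.
- If entry remains, knock down STIM1 and STIM2 separately. A small STIM2-dependent component is expected, but a further fall with STIM1 siRNA means your clone isn't null.
- Restore entry with near-endogenous STIM1 expression to show that the defect comes from losing STIM1.

If it passes, use it and report both alleles, ideally confirming key results in an independent clone. If you have other clones frozen, sequence them now, because finding one with two frameshifts may be quicker. Otherwise, any residual STIM1 calls for retargeting with a new guide, since the original site is probably destroyed.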